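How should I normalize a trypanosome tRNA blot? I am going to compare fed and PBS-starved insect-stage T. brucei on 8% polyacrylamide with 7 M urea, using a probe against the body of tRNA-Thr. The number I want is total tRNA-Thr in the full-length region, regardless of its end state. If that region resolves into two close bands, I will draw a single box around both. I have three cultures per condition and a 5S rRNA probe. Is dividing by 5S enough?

Yes, provided that 5S stays steady between your conditions and both signals lie within the linear range of the imager.

These blots do cause trouble when someone names or measures the two close bands separately. In starved insect-stage T. brucei, tRNA-Thr without its CCA tail runs above the intact form on this gel, even though it is shorter by three nucleotides. A person calculating the trimmed fraction therefore needs to establish which band has the tail.

You are adding the bands together. Your body probe detects both forms, and the sum is the same whichever lies on top, so testing their ends would add nothing to your answer.

Use a box of the same size in every lane, tall enough to cover both positions, and keep any much smaller tRNA halves outside it. Subtract local background, divide by the background-corrected 5S signal from that lane, and express each value relative to the mean for the fed cultures. Go ahead with your single box, and report the result as total tRNA-Thr in the full-length region.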